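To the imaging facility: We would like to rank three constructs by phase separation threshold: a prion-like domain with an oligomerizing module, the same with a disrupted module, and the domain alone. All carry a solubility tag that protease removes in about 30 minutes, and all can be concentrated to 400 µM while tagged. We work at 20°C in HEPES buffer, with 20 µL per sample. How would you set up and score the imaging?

Thank you for the details. Your panel mixes one strong self-associator with two feeble ones, so the main decision is when to call a sample negative. Whenever the quickest member of a set fixes that moment, the stragglers get too little credit. Microbiologists meet this with phages that kill bacteria only after the control culture has finished growing: stop scoring there, and effective killers are listed as inactive.

If we imaged once your oligomerizing construct had condensed, the other two might both look blank. We would overestimate their thresholds and lose the ranking between them.

Constructs like these can take around 12 hours to produce droplets despite complete cleavage, probably because they nucleate slowly. Clear wells after an hour or two put no floor under the threshold. We therefore suggest series running from below 1 µM to at least 300 µM. Add protease, seal the chambers at once so that these small volumes cannot evaporate, and check cleavage on separate aliquots. We will hold everything at 20°C and image all three constructs at 16 hours, then at 24, continuing if the thresholds are still declining. After checking that the objects are round droplets, we will give you a bracketed apparent threshold for each construct, all from the same late time.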